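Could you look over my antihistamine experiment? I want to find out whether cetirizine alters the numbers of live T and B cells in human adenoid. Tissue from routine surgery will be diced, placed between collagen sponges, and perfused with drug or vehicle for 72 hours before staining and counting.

Swap the sponges for agarose. Sponge-mounted adenoid leaks immune cells and becomes less viable during perfusion, so even your vehicle arm would lose the cells you mean to count. Embedding reduces both losses.

Use 300 µL of 0.5% agarose at 40 °C for each chamber's four 3 mm cubes. Let it solidify, then perfuse with 10 mL of medium, shuttling 3 mL each way at 1 mL/min with five-second stops. Embed the drug and vehicle arms alike, and compare live cells per piece within each donor at 72 hours.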